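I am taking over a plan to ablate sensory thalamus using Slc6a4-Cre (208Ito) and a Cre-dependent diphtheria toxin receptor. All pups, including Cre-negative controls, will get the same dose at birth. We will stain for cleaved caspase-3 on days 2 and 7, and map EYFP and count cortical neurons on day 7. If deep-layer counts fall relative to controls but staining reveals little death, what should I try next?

Most people would suspect general toxicity, but equally dosed controls account for that. I am more concerned that we judge the tool's reach at an age when we aren't using it. Developing populations can share a marker at stages nobody surveyed, and what happens to them gets attributed to the advertised target. Zebrafish workers meet this when a macrophage reporter also collects neutrophils, whose genes end up in the macrophage profile.

My unlisted population would be layer 6. Seeing neither label nor dying cells there, I might conclude that losing thalamus changes cortical cell fate.

But a blank endpoint reporter doesn't mean that cells escaped, however permanent the recombination. With this driver, layer 6 glows faintly at birth and no longer on day 7. About half its Tbr1-positive neurons die, probably directly, although lost connections may contribute. Death peaks on days 5–6, between our two samples. So I will map EYFP at birth, including the cortex we count, and stain for dying cells and accumulating microglia on every day through day 7.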